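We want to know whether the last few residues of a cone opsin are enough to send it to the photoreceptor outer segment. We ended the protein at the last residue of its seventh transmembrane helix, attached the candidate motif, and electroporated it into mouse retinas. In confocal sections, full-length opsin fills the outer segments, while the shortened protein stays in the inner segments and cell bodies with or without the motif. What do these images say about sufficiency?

To reach the outer segment, a protein must leave the endoplasmic reticulum (ER) and then be sorted. Ignoring turnover:

Fraction delivered ≈ fraction leaving the ER × fraction of those reaching the destination.

If the first factor is near zero, even a functional motif looks inactive. That factor can depend on lysines or arginines just beyond the helix, which help seat its cytoplasmic end. A flush cut removes them. Restoring the whole tail changes both factors, so it cannot identify what was missing.

The junction and motif must therefore be varied separately. Build the bare truncation and versions adding the motif, the first native basic residue, and both, all with a small N-terminal tag. Divide background-subtracted outer segment signal by whole-cell signal, averaging within each animal. Rescue only with both suggests that the junction masked the motif.

The second factor is substantial even without targeting, since roughly half of an untargeted membrane protein reaches rod outer segments by default. Include untargeted, full-length and ER-resident references, and repeat without endogenous opsin.

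Evidence for this effect comes from one receptor, and anchoring is inferred, so add a neutral-residue control to separate charge from spacing. For now, your images leave sufficiency unresolved.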